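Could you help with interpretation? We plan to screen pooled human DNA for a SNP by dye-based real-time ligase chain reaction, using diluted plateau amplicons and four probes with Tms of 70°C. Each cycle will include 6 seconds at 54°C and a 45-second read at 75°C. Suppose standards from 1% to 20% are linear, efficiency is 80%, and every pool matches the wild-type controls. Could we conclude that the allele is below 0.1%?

Much of each cycle is spent observing a mixture whose enzyme is still active. Such pauses give side reactions time, and anything they make that can be copied raises the floor beneath which real signals disappear.

During your 45 seconds, ligase probably joins probes that momentarily pair with wild-type template or one another. The controls would cross threshold early, and a pool at 0.2% might look just like them. Your standards could remain linear and efficient above that floor, so you could wrongly exclude an allele that is present.

You could claim only that the pools fall below a measured detection limit. The read appears to allow ligation despite exceeding the probe Tms, and ten additional seconds can raise that limit about threefold, although this will vary between assays. Cut the hold to your instrument's reliable minimum, and shorten one probe per strand to 65–67°C. Run standards extending below 0.1% and about 25 wild-type samples. Subtract three standard deviations from the wild-type mean threshold cycle, convert that to a frequency on your standard curve, and report it as your limit.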